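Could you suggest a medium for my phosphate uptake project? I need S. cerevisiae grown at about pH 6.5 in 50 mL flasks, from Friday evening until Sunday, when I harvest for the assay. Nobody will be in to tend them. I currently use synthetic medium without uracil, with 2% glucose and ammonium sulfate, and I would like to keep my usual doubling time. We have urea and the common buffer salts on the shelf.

Use 2.5 g/L ammonium sulfate plus 2.5 g/L urea, in nitrogen base without ammonium sulfate. Ammonium alone acidifies, while urea alone raises pH and can slow growth considerably. Together they preserve growth and cancel much of the drift.

Then add only 14.2 mM Na₂HPO₄ and 2.9 mM citric acid, adjust to 6.5 and filter-sterilize. Resist adding more, because about 35 mM causes a long lag at neutrality. These buffer amounts are interpolated, so check growth and pH in a trial flask, expecting a drop of up to half a unit.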